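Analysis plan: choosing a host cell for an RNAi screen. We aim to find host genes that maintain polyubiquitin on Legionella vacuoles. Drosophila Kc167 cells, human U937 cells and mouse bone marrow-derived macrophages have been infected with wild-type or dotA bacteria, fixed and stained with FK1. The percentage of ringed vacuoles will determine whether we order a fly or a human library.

First confirm that wild-type and dotA vacuoles are distinguishable in intact cells of each host. If so, score them directly, expecting roughly 55–80% wild-type positives in the macrophages and U937 cells. This local check matters because bright cytosol can hide rings and wrongly disqualify a host. Labs disagree about such masking in U937, and it is unconfirmed in Kc167.

If background obscures the positive control, postpone the order. Gently break fresh infected cells of every type, spin the postnuclear supernatants onto coverslips, then fix, stain and compare those vacuoles.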